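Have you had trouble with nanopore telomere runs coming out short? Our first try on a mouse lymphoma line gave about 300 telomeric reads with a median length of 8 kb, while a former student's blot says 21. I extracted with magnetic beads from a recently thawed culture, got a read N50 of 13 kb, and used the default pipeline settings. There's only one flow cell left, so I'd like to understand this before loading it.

Both numbers may be right. Sequencing measures the repeats, while mouse blot fragments also carry subtelomere, which has few restriction sites. That adds roughly 10–15 kb in C57BL/6 cut with HinfI, enough to explain your gap, though your strain and enzyme may differ.

Fragmentation could also contribute, since a 13 kb N50 means you preferentially count short telomeres. Pipeline defaults may add to this if they assume human samples. The blot can also read high because long telomeres bind more probe, or your thawed culture may really differ.

First, reanalyze the raw reads with mouse-appropriate settings, including those rejected. If even the longest reads have tracts around 8 kb, your median is probably real. Many long, unanchored reads made entirely of repeats suggest breakage, while long anchored reads being discarded implicate the pipeline. Check the leftover DNA on a pulsed-field gel too.

Then re-extract from a culture above 90% viability, since dying cells contribute degraded DNA. Use a high molecular weight kit such as Monarch or Nanobind, with wide-bore tips and no vortexing, aiming for mostly over 50 kb.

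Blot that same prep with the student's enzyme before loading. Near 21 kb is still compatible with your first run, while much shorter suggests the culture has changed. If doubt remains, sequence it, ideally with telomere enrichment. If you can't get long DNA, save the flow cell and blot from agarose plugs.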